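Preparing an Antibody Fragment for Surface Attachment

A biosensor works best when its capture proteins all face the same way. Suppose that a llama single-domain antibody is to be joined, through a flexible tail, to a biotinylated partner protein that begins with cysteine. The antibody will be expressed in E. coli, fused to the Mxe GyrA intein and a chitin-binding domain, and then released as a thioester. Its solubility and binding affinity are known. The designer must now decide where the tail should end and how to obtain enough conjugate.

Designers customarily consult cleavage tables, which recommend Lys, Arg or Gln before the intein, but easy cleavage is only one factor in the outcome:

Yield = fusion expressed × fraction intact at harvest × fraction thiolyzed × fraction ligated.

At 25–37 °C, the recommended residues can let nearly half the fusion hydrolyze in the cell, producing protein that cannot ligate. A Gln thioester may also ligate poorly. Glycine, although ranked low, tends to lose less than a tenth and releases well with concentrated thiol.

1. Place a glycine directly before the intein, preferably a native one, or introduce one if the tail allows. Build a backup junction too.
2. Express a pilot for about six hours at 25 °C and run a thiol-free gel. Divide the free intein and fusion band intensities by their respective masses. The intein's share of the sum is the fraction lost. If it is large, move the junction or try 18 °C. Cooling reduces expression, so compare intact fusion per liter.
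3. Load chitin resin without thiols. Incubate with 200 mM MESNA in strongly buffered HEPES, pH 7.4, at room temperature for at least 12 hours. Examine the resin for remaining fusion, and confirm a product mass 124 Da above the free acid.
4. Inspect the cysteine partner. Ssp DnaB fusions can cleave extensively during expression, so exposing the cysteine with a protease may be preferable.
5. Test ligation as near 1 mM as solubility permits before scaling up. Recover unreacted fragments for another round. For homodimeric targets, square the efficiency to estimate the fully ligated fraction.
6. Measure the conjugate's binding, because the junction is usually altered.

If soluble fragments still join poorly, consider split-intein trans-splicing in vitro, which works at lower concentrations but can change several linker residues.

Support for glycine is narrow and laboratories disagree, so let the pilot decide. The advice does not extend to other inteins or structured junctions.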